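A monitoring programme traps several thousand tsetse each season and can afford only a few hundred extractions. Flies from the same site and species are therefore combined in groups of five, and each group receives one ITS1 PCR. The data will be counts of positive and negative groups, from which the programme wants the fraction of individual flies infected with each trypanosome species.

A pool is positive if any member contains target DNA. If flies are independently positive with probability p, pools of five are positive with probability P = 1 − (1 − p)^5. Hence p = 1 − (1 − P)^(1/5).

However, p includes ingestion as well as infection. If a fly feeds every f days and swallowed DNA lasts w days, about w/f meals remain detectable. If a small fraction q contain parasites, residue marks roughly q × w / f of flies.

Only w is under our control. It is reportedly up to eight days for abdomens and one for heads. Taking q = 0.05 and f = 3 gives about 13% and 2%. Even without any infections, up to half of whole-fly pools could therefore amplify, against roughly 8% of head pools.

It follows that we should pool only heads with their proboscises, cut with fresh blades, and then solve for p. These extracts still reveal T. vivax, T. congolense and Sodalis, along with T. brucei well above its dissection rate.

The estimate omits midgut-only infections. The values of w are preliminary and may be longer with more sensitive assays, so compare some matched head and abdomen pools.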